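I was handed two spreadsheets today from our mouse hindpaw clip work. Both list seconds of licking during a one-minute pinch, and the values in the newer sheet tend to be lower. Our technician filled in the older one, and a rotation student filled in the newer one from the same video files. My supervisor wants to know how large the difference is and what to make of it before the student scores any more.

Could shaking have crowded out licking? That would matter if I were comparing treatments, where a mouse in more pain might shake more and lick less. But these sheets describe the same videos. The behavior is identical, so the gap comes from scoring.

I'll do an ordinary agreement check. I'll pair the values by video, plot each difference against the pair's mean, and report the mean difference with limits of agreement at ±1.96 standard deviations of the differences. Then we'll watch the worst mismatches together and agree on where bouts start and end.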